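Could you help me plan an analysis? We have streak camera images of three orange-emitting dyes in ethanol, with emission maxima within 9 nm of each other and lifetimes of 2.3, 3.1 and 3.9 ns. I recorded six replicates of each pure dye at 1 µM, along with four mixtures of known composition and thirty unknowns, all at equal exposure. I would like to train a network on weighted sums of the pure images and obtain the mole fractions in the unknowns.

The key is to equalize decay heights across wavelengths. If you scale each image as a whole, the network can lean on those few nanometers of spectral separation, which real mixtures may not reproduce faithfully. The resulting bias can be large enough to erase a minor dye.

1. Remove background, bin at 1 nm and 100 ps, and keep 10 ns from each peak.
2. Express the references per unit concentration and sum different replicates over the full composition range. Leave their brightness alone until they are summed, so the labels remain mole fractions.
3. Find where fitted lifetimes stop agreeing among your six replicates. Cut those dim wavelengths from every image, or the next step will inflate their noise.
4. In each image, synthetic or measured, fit a polynomial to peak height against wavelength and divide each decay by its fitted value. Confirm that all begin near 1, then flatten them for the network.
5. Train a second network with whole-image scaling and compare the two on your four known mixtures.

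Do not skip that comparison. The approach has not been widely tested, and synthetic test images cannot expose this bias.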